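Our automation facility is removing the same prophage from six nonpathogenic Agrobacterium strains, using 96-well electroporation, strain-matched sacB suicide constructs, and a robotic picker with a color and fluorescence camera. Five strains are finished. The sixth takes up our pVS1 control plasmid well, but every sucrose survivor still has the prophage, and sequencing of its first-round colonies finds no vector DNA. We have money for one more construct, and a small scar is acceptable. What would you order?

Most people would order a tighter counterselection marker and let the robot pick ten more plates. Both measures depend on an initial integration, and your sequencing shows no sign of one. Success in five relatives does not guarantee it in the sixth.

Spend the money on a borderless pVS1 donor, which can stay in the population while recombination has a chance to happen. Specify a 1 kb arm, FRT, spectinomycin resistance, sfGFP, another FRT in the same orientation, and the other arm. Put eforRed, sacB, and a different resistance gene elsewhere on the plasmid. Check that spectinomycin stops the parent before ordering.

Select transformants, then culture about eight individually overnight without antibiotics so that they can shed the plasmid. Transfer to M9 agar with spectinomycin and 10% sucrose. Because unrecombined plasmid also confers resistance, program the picker to accept green and reject red, and image again after restreaking. Verify by PCR from beyond both arms, excise with Flp, cure the Flp plasmid, and resequence.

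This design has little track record, so let a pilot plate guide your picking quota.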